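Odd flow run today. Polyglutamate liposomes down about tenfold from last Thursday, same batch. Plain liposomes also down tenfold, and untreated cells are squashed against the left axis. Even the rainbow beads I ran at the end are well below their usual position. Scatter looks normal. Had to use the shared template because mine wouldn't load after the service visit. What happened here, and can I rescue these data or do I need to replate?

The shared template almost certainly had a lower voltage or gain on your fluorescence detector. Beads and untreated cells dropped too, which clears your liposomes. Less likely, it uses a different channel, or the service changed a filter, laser alignment or laser delay.

Compare voltages and channel names in today's and Thursday's FCS files (voltage is usually under $PnV), then rerun the beads at Thursday's settings. If they return to position, it was the template. If they stay low or the peaks are broad, ask the facility to check the optics and run QC. A drop across every channel on one laser points to that laser.

The data are probably partly rescuable. If the treated cells sit clear of background, you can compare formulations within today's run. To compare with Thursday, convert both days' medians to bead units, provided you have the same bead lot through the same filter on each day. Try a biexponential axis for the untreated cells, but don't trust fold over untreated or percent positive, since rescaling cannot recover signal lost in the noise.

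If you have leftover cells, keep them cold and dark and rerun them today, or fix them for tomorrow. Replate only if none remain and you need the dim populations or lack Thursday's beads. When you rebuild your template, save bead target positions with it.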